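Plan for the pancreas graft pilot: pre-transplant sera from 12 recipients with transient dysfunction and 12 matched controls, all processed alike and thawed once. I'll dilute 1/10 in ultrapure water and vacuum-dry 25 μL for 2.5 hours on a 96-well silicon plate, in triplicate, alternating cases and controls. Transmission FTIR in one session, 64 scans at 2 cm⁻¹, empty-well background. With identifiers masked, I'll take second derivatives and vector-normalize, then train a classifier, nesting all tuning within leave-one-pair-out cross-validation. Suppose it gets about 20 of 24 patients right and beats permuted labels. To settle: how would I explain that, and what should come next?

I'll picture myself as a protein in this serum. I am thawed once, diluted into water and concentrated again over 2.5 hours as my droplet dries. I lose my hydration shell and may aggregate or partly unfold, while salts crystallize and volatile neighbours leave. By the time the beam arrives, I am no longer in my circulating state. Still, my peptide bonds remain, as do the lipids, glucose and urea around me, so the film preserves much of the serum's composition.

Could my wait on the plate create the classification? Drying position, residual moisture and water vapour all affect second derivatives, but they would have to track outcome. Identical handling and alternating samples in one session make that unlikely, provided alternation hasn't put all the cases in their own rows or columns. Normalization also removes most of the thickness variation. With tuning nested, pairs held out and each patient's replicates kept together, beating permuted labels is meaningful.

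My history before the blood draw matters more. I may have circulated just before or after dialysis, amid high glucose or during inflammation. Those differences could readily alter the spectrum. They would be real patient differences, though they might make the classifier a proxy for routine blood tests.

I would explain the result as preliminary evidence that pre-transplant serum composition is associated with later transient dysfunction, most plausibly through the relative amounts of abundant proteins, lipids and small metabolites. I would not infer native protein conformation, a specific biomarker or a cause. Twenty of 24 is 83%, with a rough 95% interval of 63–95%. Next I would see which bands are consistently selected and compare them with albumin, lipids, glucose, urea, CRP and dialysis timing. Then I would freeze the pipeline and test a larger, consecutive cohort on new plates and days, asking whether it adds to clinical and donor predictors.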